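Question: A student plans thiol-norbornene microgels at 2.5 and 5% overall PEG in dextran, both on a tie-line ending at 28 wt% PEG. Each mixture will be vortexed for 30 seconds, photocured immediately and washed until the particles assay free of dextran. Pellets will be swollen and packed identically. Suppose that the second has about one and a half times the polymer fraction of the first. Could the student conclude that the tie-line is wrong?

Model answer: Retained dextran might seem the obvious source of extra mass, but the assay rules it out. What matters is that a claim about equilibrium is being judged from samples given no time to reach it. Mixing can pull coexisting phases toward their mean composition, and prompt solidification can hold them there, so mixtures with the same destination may yield different solids.

Here the means are 2.5 and 5% PEG, and curing follows the vortex directly. The second pellet should be richer even with a perfectly accurate tie-line. The student would be discarding a diagram that the experiment had never tested.

Under these conditions, pellet polymer content depends roughly linearly on overall PEG rather than on the endpoint, probably through partial homogenization. Doubling PEG gives less than double the content, as supposed here. To check this reading, the student should add two batches at 3.5% PEG, one on the original tie-line and one ending near 18%, with the same immediate cure. Their pellets should resemble each other and fall between the first two. If so, future recipes should be interpolated from a line of polymer fraction against overall PEG, fitted with an intercept.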